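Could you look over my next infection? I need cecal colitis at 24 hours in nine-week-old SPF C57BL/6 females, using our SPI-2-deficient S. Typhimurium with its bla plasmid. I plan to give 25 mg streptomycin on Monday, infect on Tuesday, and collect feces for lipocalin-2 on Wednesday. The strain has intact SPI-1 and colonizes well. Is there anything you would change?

I would change Monday's drug. Despite intact SPI-1, the microbiota left by streptomycin can keep heavily colonized mice almost uninflamed on Wednesday. Ampicillin can raise day-one lipocalin-2 roughly a hundredfold by comparison.

Check that your stock grows on ampicillin, then gavage 20 mg of the sodium salt in 50 µL sterile water once. Infect orally with 5 × 10^7 CFU after 24 hours. Few colonies have been examined, so try several mice first. You want low lipocalin-2 before Tuesday's infection, and values well above 200 ng/g on Wednesday, backed by cecal histology.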